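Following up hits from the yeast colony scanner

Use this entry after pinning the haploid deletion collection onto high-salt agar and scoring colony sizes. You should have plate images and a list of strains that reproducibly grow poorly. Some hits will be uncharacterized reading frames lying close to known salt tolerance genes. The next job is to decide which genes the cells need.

1. Locate each hit's construction primer homology arms in the parent genome, because everything between them is gone, regardless of the strain's label.
2. Check that interval against current annotation on both strands. Losing a neighbor's coding sequence or promoter can cause the entire defect, however often you repin.
3. If a neighbor is damaged, record a combined disruption, since either gene could be responsible.
4. Build a narrower deletion sparing that neighbor, sequence its junctions, and rescan. Merely removing the marker restores none of the missing DNA.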